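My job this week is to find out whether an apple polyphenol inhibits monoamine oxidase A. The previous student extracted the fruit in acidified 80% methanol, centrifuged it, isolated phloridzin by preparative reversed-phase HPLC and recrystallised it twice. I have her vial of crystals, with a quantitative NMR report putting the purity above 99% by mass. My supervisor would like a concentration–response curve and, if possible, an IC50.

Apple and acidified methanol make me think of protein carryover. The clarified extract can hold thaumatin-like protein, visible near 33 kDa on a Coomassie gel, and that fraction inhibits this very enzyme. If I were testing the supernatant, I would separate the protein before crediting any polyphenol.

My sample, however, is a chromatographed, twice-crystallised compound whose mass is accounted for by NMR. The protein has been left behind, so a gel or a sizing column would add nothing.

I will weigh out a stock, allowing for any water of crystallisation, and make serial dilutions with the same final solvent concentration in every well. The plate will include vehicle controls, blanks without enzyme and clorgyline as a reference inhibitor. I will also check that the compound does not alter the detection signal. Using initial rates from independent runs, I will fit the curve and report the IC50 in molar units of phloridzin. If inhibition never reaches half, I will report that the IC50 exceeds the highest concentration tested.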